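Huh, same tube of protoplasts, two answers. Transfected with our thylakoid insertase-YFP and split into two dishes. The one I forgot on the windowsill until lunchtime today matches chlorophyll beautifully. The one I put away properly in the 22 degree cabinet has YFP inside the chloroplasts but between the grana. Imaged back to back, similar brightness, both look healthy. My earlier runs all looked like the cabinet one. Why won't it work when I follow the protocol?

Assuming your cabinet is dark, the likeliest difference is light. Import continues in darkness, but thylakoid delivery can stall, leaving even a very hydrophobic protein in the stroma between the grana. Insertion may need the stronger proton motive force of lit thylakoids, though that's unproven, and not every protein need behave this way.

The windowsill changed temperature too, so repeat the split at 22°C for 12 hours, one dish under growth lights and one in foil, with a soluble stromal marker treated the same way. If your fusion moves onto the chlorophyll in light and the marker doesn't, incubate in light from now on. Five hours of light may also rescue today's cabinet dish.

Rule out two artefacts in the windowsill dish:

- Light or heat may have loosened or shrunk the grana, smoothing the chlorophyll signal so that it matches the YFP. The cells can still look healthy. Compare the chlorophyll channels alone, looking for less distinct grana in that dish.
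- Light stress may have increased autofluorescence in the YFP channel, which can track chlorophyll closely. Check untransfected cells in the same dish at identical settings, or run a spectral scan for the YFP peak near 527 nm.

For the figure, show close-ups with YFP and chlorophyll line profiles, and correlate the channels in about 16 cells per condition.

Insertases such as Alb3 sit mainly in the unstacked stroma lamellae, so signal between grana could also be correctly targeted. To settle that, lyse chloroplasts from both conditions osmotically and check by anti-GFP blot whether the full-length fusion stays with carbonate-washed thylakoids.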